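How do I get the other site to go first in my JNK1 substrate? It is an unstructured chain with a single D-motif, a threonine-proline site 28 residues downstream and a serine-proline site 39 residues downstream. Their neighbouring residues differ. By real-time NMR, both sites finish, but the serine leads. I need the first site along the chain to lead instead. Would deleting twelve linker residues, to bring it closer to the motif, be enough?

Probably not. The deletion leaves your sites at 16 and 27, and across roughly 13 to 43 residues downstream, distance has little effect. JNK1 responds mainly to the acceptor, preferring serine, and to the flanking sequence.

Keep the linker and give both sites the same flanks. Then make a pair of constructs, one with your present acceptors and one with serine at 28 and threonine at 39, retaining both prolines. Matching matters because good flanks can make a threonine beat a serine. If you can't match them, exchange the two sites along with their flanks. Don't move either ahead of the D-motif, where phosphorylation is strongly suppressed.

Assign peaks using single alanine mutants, fit p(t) = 1 − exp(−kt), and check that both sites finish. Calculate r = k_fast/k_slow for each construct. With the leader at 90%, the other site is at 1 − 0.1^(1/r), so a twofold difference still leaves it about two-thirds filled.

This rests largely on one scaffold, and reports from other labs vary. Treat reversal as a prediction until your own curves show it.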